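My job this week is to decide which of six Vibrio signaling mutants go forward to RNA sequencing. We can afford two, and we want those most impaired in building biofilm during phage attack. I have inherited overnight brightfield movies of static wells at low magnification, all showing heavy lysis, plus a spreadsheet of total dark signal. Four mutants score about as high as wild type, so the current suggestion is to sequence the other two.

The choice depends on whether dark signal means matrix-dependent biofilm. Following lysis, cells that make little matrix can collect into large aggregates absent from wild type. These could supply most of a mutant's score, so our most impaired strains might be among the four we are about to drop. I need to settle that before ranking anything.

First, and most important, I will rerun the panel beside a strain lacking essential matrix synthesis genes, with and without phage, for the full duration. Whatever it forms is what I must exclude. Another signaling mutant will not do, since it may still make matrix.

Second, I will invert the frames, normalize local contrast, apply a Gaussian blur, use a single fixed threshold, and median-filter the masks.

Third, I will plot connected-object areas over time for the infected null and wild type. I expect the unwanted objects may be the big ones, which speck removal would leave untouched.

Fourth, I will pick a maximum area that drops those objects and spares mature wild-type colonies, then use it for all strains.

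Fifth, I will sum inverted intensity inside the remaining mask and divide each mutant's value by that of infected wild type. The excluded aggregates get their own column, as they are a phenotype too.

Sixth, I will test wells I did not tune on. The infected null should be close to zero, merged wild-type colonies and small mutant colonies should remain, and nearby cutoffs should select the same two candidates.

Seventh, I will check the ranking with a matrix stain before we pay for libraries. A filter built to remove mutant objects cannot prove a defect by itself.

This approach rests on one species and one phage, so my null wells will decide whether we need it. If the biofilms are confluent or the sizes overlap, I will rank by matrix labeling.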